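Dear student,

The film of bacteria on a nematode plate is the worms' entire diet. With high doses of auxin from an ethanol stock, added to eliminate a tagged protein, that film can grow thin. Nobody knows whether solvent or acid is responsible, but a hungry worm may be scored as one suffering from protein loss. Any comparison can go astray when feeding changes unobserved.

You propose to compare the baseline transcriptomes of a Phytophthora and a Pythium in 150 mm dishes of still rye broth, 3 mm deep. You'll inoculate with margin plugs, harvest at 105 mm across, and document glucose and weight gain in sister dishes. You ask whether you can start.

Your checks also leave part of the diet unobserved, so a shortage there would be read as biology. Free amino acids are your bacterial film, and species identity would take the blame. Your mats eat down their own supply, and since these organisms respond differently to depletion, equal sizes could either create or conceal a difference.

Please first redefine the harvest by amino acids remaining. Half can vanish at 20% coverage, and your target is 49%, probably too late. Weight keeps increasing after they're gone, and glucose says nothing about nitrogen. Pilot both species, trying about 67 mm as your first target, and choose sizes that leave half or more of the level in uninoculated broth. Then assay broth from every harvested dish, and drop depleted cultures before sequencing.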